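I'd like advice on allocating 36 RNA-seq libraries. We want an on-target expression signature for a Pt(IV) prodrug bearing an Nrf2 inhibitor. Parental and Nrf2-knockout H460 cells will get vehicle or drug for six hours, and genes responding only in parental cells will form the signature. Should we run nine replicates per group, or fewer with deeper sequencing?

Either allocation assumes that both genotypes experience the same active dose. Yet the cells must process your compound, and the gene you've removed may support that processing. When it does, every effect of the drug can shrink together, including those unrelated to the target. Replication only makes that bias more precise.

Here the processing is Pt(IV) reduction, which Nrf2 loss may slow by lowering cystine import. Ordinary platinum damage genes could then respond only in parental cells and enter your signature as on-target. The evidence across labs is inconsistent, so find out whether it happens in your pair.

Silence in the knockout isn't enough to assign a gene to Nrf2 inhibition, even if those cells start out more stressed and can still respond to other stimuli. Don't use glutathione as a stand-in for activation, whether it's low or normal, because protein cysteines can be the main reductant.

I'd spend 30 libraries on triplicates of five treatments in both lines: vehicle, prodrug, free cisplatin, free ligand and cisplatin plus ligand, at matched doses. Cisplatin shows what platinum does when no reduction is required. Before sequencing, harvest sister dishes at several times up to six hours. Measure total platinum for uptake, and intact prodrug and liberated ligand by LC-MS for release. Define the signature from the genotype contrast only if those time courses agree between lines.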